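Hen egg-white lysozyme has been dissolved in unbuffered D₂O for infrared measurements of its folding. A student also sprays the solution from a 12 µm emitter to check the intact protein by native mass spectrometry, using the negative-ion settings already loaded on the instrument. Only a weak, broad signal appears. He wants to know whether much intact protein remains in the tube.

Start with one charge state of total intensity I. If its most populated adduct form holds a fraction f, and the noise is N, its signal-to-noise is roughly S = fI/N at fixed peak width.

Each sodium moves ions along by about 22/z, or 21/z when it replaces deuterium. Sharing ions equally among ten forms thus cuts S tenfold with no protein lost. D₂O appears to promote such splitting for protein anions, though RNA, neutral polysaccharides and extremely acidic proteins are mostly spared. Peak height alone therefore cannot measure what remains.

To cancel concentration, prepare equally concentrated solutions in H₂O and in 10, 25, 50 and 90% D₂O, and define L = S(H₂O)/S(D₂O). Keep emitter size fixed and run replicates.

Isotope broadening affects both polarities, so measure both from one emitter without retuning. If L(negative) greatly exceeds L(positive) while adducts multiply, solvent suppression is indicated.

It follows that reducing adduction should help. Roughly 1 µm emitters, ammonium acetate or in-source activation give partial recovery. This model is simplified and thinly tested, so use L only for diagnosis.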